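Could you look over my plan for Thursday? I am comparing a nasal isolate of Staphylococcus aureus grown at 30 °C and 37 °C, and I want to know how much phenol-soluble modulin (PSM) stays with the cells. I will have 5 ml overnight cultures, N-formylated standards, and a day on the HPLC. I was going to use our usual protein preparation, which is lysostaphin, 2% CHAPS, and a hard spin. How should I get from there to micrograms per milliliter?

Leave out the lysostaphin. Digesting the cells before adding CHAPS releases more protein but recovers less PSM than washing them whole, possibly because the peptides stick to material that you spin away. The evidence is narrow, so compare intact and digested halves of a pellet if you need the size of the loss in your isolate.

On Thursday, pellet each culture and save the medium, which usually holds most of the PSM. Vortex the cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and spin at about 20,000g for 5 minutes. Dry the supernatant, extract with 1 ml of 40% acetonitrile, and spin again. Dry 800 µl, redissolve in 300 µl of water, clarify, and inject 100 µl. Read each mass from its standard curve and divide by 1.33 ml, the culture equivalent injected.

Check by SDS-PAGE that the wash has fewer bands than a lysate from equally many cells. Report your result as extractable surface PSM, since the amount inside the cells remains unknown.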